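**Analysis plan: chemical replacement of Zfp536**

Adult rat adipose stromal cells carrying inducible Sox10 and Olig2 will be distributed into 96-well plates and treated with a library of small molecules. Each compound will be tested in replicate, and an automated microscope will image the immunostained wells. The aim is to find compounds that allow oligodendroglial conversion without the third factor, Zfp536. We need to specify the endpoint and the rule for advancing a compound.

**Endpoint.** We will count small, branched cells positive for myelin-associated glycoprotein (MAG) in each well. O4 will be secondary, since Sox10 alone induces it in proliferating, unconverted cells. Every compound well contains Sox10, so an inactive compound could pass on O4. The chosen count is practical, although it has not been shown to order candidates better than O4 does.

**Controls.** Each plate will carry vector-only, Sox10-only, Sox10/Olig2 plus solvent, and Sox10/Olig2/Zfp536 wells. The two-factor baseline gives sporadic branched, MAG-positive cells, so an occasional one does not make a hit.

**Timing.** Doxycycline will remain at 1 μg/ml throughout. Nothing will be scored before three to four weeks, and the main analysis will be at six, when three-factor colonies are prominent.

**Analysis.** Size, branching and intensity thresholds will be fixed using controls before compound identities are revealed. Total nuclei will be reported alongside each count to show growth or toxicity.

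**Decision.** Compounds that reproducibly exceed the two-factor solvent wells and both the vector-only and Sox10-only controls will advance to Mbp and Mog qPCR and axon ensheathment.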